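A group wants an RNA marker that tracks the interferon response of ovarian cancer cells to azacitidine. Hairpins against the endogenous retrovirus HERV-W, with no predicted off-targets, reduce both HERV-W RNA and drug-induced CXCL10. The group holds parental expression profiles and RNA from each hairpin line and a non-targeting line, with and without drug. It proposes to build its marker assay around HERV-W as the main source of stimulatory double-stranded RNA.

**1. Does the knockdown justify that choice?**

It does not yet. Dissimilar retroviral families may have fallen too, perhaps because their promoters lost interferon or NF-κB stimulation. One of them could supply more double-stranded RNA. Support for this effect is thin, so it needs checking in these cells.

**2. What should be measured first?**

Assay about five other expressed or drug-inducible families, however distant. Design primers to conserved regions within clusters of aligned copies, excluding HERV-W amplification. Run them beside HERV-W for every line and treatment, with no-reverse-transcriptase controls. Calculate 2^(−ΔΔCt) against reference genes and the non-targeting line. Only a confidence interval excluding a meaningful decrease shows that a family was spared.

**3. How does the answer change the marker?**

If several families fall, the CXCL10 effect belongs to their joint reduction, and all remain candidates. Immunoprecipitate double-stranded RNA and quantify each against input, using strand-specific reverse transcription to separate sense from antisense. If the others hold, HERV-W is the best-supported candidate among those tested.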